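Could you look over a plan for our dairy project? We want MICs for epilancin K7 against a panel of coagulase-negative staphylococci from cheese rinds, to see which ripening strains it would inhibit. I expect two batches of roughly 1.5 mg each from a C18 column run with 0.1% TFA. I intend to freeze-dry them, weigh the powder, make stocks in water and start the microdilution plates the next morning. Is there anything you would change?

Yes, I would add four to five days to lyophilize both batches repeatedly from dilute HCl. The related epilancin 15X looks much weaker when it is simply dried and dissolved after a TFA purification than it does after this treatment. The likely cause is trifluoroacetate, which stays paired with basic residues through ordinary freeze-drying. The gain for K7 may differ, but exchange is your best bet for avoiding a misleadingly reassuring picture of what your ripening strains tolerate.

1. Dilute each pool with enough water to freeze solidly, and lyophilize it.
2. Dissolve each batch in 2 mM HCl. Start at 3 mL per mg, or 4.5 mL for 1.5 mg. The acid turns trifluoroacetate into volatile TFA and leaves chloride in its place. Avoid much higher concentrations, which can damage dehydroamino acids.
3. Freeze the solutions in liquid nitrogen and lyophilize them overnight.
4. Go through the acid addition and drying at least twice more, with the same number of rounds for both batches.
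5. Dissolve the final solids in sterile water and measure the peptide concentrations. An earlier weighing will no longer apply, because you will have changed the salt and lost some material.
6. Verify the intact mass by mass spectrometry. If your report will say that the trifluoroacetate is gone, support that with fluorine NMR or ion chromatography.
7. Set up twofold dilutions spanning 20 to 0.01 µM, a suitable range for sensitive strains, and include a known sensitive indicator alongside your usual growth and sterility controls.

Expect the panel to vary. Changing the test species can move an MIC more than tenfold, so one tolerant rind isolate need not mean that the exchange failed. Move your plates back a week and run the whole panel with exchanged peptide.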